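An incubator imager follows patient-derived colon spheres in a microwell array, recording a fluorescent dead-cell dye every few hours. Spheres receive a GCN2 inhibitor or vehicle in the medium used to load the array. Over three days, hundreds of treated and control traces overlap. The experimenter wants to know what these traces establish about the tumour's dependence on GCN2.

Begin with the signal. Core brightness includes background, so define F = integrated density − (core area × mean background).

Compact spheres develop nutrient gradients even in rich medium, which can make their cores depend on GCN2. Let B be baseline death signal and K the extra signal caused by inhibition. Then F(drug) − F(vehicle) = (B + K) − B = K.

Loading medium, however, often contains the survival supplement Y-27632. If it allows only a fraction m of that killing, the difference becomes mK. Because m can approach zero, overlapping traces cannot distinguish resistance from masking. More spheres merely estimate the same product more precisely.

Separating the factors requires four arms. Wash compact spheres, then apply drug and vehicle with and without Y-27632, checking that withdrawal preserves health and compaction. At 72 hours, the supplement-free difference estimates K and the supplemented difference estimates mK. Measure both, since evidence is limited and laboratories' results are mixed.

K itself may vanish without functional TP53 or with inactive drug, so check genotype and blockade of starvation-induced ATF4. Glutamine restriction remains exploratory because labs disagree even on the sign of the drug's effect there.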